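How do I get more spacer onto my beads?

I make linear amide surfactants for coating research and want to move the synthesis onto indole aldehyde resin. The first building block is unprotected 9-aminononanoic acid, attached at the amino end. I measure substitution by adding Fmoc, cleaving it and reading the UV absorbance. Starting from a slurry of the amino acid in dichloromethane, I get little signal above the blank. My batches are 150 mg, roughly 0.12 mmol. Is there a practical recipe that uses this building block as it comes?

Yes. The amino acid has to dissolve, and water has to be removed so that the imine can form. A 3:2 mixture of acetic acid and methanol solves the first problem. For the second, use lots of 3 Å molecular sieves. Many chemists would pick trimethyl orthoformate in so acidic a medium, but it leaves you with around a third of the substitution, possibly because it consumes amine or turns the aldehyde into an acetal.

On day one, make a clear solution of 2.4 mmol of amino acid in 7.5 mL of glacial acetic acid. Pour it over the resin and 5 g of beaded sieves in 5 mL of anhydrous methanol. Agitate sideways in a 50 mL polypropylene tube for 18 hours at 37 °C.

On day two, transfer the suspension to another tube, leaving the sieves behind. Pass the supernatant back over them several times to retrieve the remaining resin. Add 3.6 mmol of NaBH3CN in 2.5 mL of anhydrous methanol and stir at room temperature for 18 hours. This gives off hydrogen and potentially HCN, so keep it vented in a fume hood and dispose of the liquids as cyanide waste.

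On day three, filter, rinse with methanol until no dust remains, and dry to constant weight. Leftover dust adds mass and depresses your result. Swell in DMF, react with 0.36 mmol of Fmoc-OSu and 1.08 mmol of DIPEA for 2 hours, and rinse with DMF, methanol and lots of dichloromethane. Mask the carboxyl using 0.24 mmol of trityl chloride and 1.2 mmol of DIPEA in dichloromethane for 18 hours, then wash and dry. An hour in acetic acid/methanol/triisopropylsilane (80:15:5) unmasks it when needed.

Assay every batch with piperidine in a 1 cm cuvette, using mmol/g = A301 × mL × dilution factor / (7.8 × mg of resin). The threefold gain rests on little evidence and does not predict your absolute value, so try both drying agents before scaling up.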